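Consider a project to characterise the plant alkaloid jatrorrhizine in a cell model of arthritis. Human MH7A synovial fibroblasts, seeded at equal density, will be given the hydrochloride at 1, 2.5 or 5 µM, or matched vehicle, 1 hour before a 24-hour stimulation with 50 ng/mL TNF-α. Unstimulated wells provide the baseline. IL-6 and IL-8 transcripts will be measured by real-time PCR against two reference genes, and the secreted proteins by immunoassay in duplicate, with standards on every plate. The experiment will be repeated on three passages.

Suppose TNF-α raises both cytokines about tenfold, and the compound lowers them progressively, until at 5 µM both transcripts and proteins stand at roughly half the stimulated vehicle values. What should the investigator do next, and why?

Let's follow one fibroblast through the day. For the first hour it takes up a permanently charged alkaloid, probably slowly. Then TNF-α arrives, NF-κB and the MAP kinases switch on within minutes, and cytokines begin to accumulate in the medium. Meanwhile, the compound keeps entering, and as a relative of berberine it may collect in the mitochondria. By hour 25, are we measuring a healthy cell that is responding less, or one that is failing?

Suppose first that we simply have fewer cells. To halve the secreted protein, we would need roughly half as many over much of the incubation. But reference RNA would fall along with cytokine RNA, leaving their ratio unchanged. Our normalised transcripts also halve, so cell loss alone doesn't fit. Indeed, heavy loss on top of that reduction should push protein well below half.

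Now suppose the cell is present but stressed. IL-6 and IL-8 messages are short-lived, so a general slowing of transcription could lower them faster than stable reference messages. That would take substantial injury, which seems unlikely at 5 µM or less, and our cell is still producing about five times its resting output. Steady RNA yields per well would be reassuring, although we haven't yet measured its health directly.

The likeliest reading is therefore a real, dose-dependent reduction in cytokine expression per cell. Our next step is to confirm viability and cell number at the same doses for the same 25 hours, with and without TNF-α. We should use direct counts with a membrane-integrity readout, since a mitochondrial effect could distort MTT. If those hold steady, as expected, we move to mechanism, examining IκBα degradation, p65 nuclear entry and MAP kinase phosphorylation about 5 to 60 minutes after stimulation, when the cell is first acting on the signal.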